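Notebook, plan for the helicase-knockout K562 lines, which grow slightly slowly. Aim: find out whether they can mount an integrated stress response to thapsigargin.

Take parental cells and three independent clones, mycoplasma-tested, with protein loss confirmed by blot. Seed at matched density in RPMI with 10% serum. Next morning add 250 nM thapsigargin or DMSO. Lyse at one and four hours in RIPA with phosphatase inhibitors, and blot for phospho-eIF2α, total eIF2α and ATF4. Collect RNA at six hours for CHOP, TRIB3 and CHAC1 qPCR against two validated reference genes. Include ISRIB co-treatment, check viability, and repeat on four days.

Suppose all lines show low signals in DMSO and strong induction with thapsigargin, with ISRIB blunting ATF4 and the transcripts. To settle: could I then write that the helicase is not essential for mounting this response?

The proposed sentence makes a narrow claim, namely that cells lacking the helicase can still mount this response. It would be undermined if the induction were something other than the integrated stress response, or if the responding cells still had the helicase.

Slow growth is the obvious difference between the clones and their parent. It could alter density at treatment, translation rate or the load on the endoplasmic reticulum, and so change the size of the response. That would matter for a claim of equal strength or speed. Here, however, each line is judged against its own DMSO control, and low baselines with strong induction argue against chronic stress being mistaken for a response. A helicase knockout might also shift the quantities used for normalisation, but total eIF2α is measured, two reference genes are validated, and protein and RNA readouts are unlikely to share the same artefact.

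Thapsigargin also activates the IRE1 and ATF6 branches of the unfolded protein response, and ATF6 can contribute to CHOP expression. CHOP alone would therefore be ambiguous. Phospho-eIF2α, ATF4, TRIB3 and CHAC1 together, with sensitivity to ISRIB, tie the result to the intended pathway. ISRIB acts downstream at eIF2B, so it need not reduce eIF2α phosphorylation. Early sampling and the viability check make cell death an unlikely explanation.

Residual helicase is conceivable, but three independent clones with protein loss confirmed by blot make it a remote concern. The clones might have adapted during expansion, perhaps by relying on a related helicase. Even then, they would be responding without the deleted protein, which is all that the sentence asserts. It leaves open whether the helicase normally contributes, or matters under other stresses.

None of these risks seriously threatens the conclusion, so the work should go ahead as planned. Given the supposed results, it can be written with high confidence that the helicase is not essential for mounting the integrated stress response to thapsigargin in K562 cells.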